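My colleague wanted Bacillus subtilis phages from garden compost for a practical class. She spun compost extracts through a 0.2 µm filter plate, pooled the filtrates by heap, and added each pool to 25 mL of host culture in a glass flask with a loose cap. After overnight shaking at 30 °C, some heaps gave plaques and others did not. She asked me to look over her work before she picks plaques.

Loose covers cause trouble when cultures grow in membrane-bottom wells resting on a sample. Those small wells lose liquid and yield less phage unless closed with adhesive PCR film. Here, however, the plate only clarified the extracts, and growth took place in flasks. Nothing drains through glass, and a night's evaporation from 25 mL under a cap is slight. The loose caps were appropriate for aerating Bacillus. She should pick well-separated plaques, purify them by replating, and record the other heaps as having no phage detected on this host.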